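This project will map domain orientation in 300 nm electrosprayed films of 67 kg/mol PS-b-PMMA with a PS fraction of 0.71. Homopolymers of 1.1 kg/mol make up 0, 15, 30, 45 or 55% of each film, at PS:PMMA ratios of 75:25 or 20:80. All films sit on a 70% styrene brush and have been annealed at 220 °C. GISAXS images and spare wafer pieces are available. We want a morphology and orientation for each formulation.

Predictions will allow for short chains collecting at the substrate, which can reverse neat-copolymer brush rules. Horizontal cylinders let PS homopolymer cover the PS-rich brush, while vertical lamellae avoid excluding abundant PMMA homopolymer.

1. We will calculate total PS as (1 − h) × 0.71 + hs, with h the homopolymer loading and s its PS fraction. At h = 0.55, the two series give 0.73 and 0.43. We predict horizontal cylinders and mostly vertical lamellae, respectively.
2. We will expect poor order below h ≈ 0.2 and check the highest PMMA-rich loading for disorder.
3. We will track the primary peak q* from low loading, regardless of which peak is strongest.
4. A dominant in-plane peak near (√3/2)q* will indicate horizontal cylinders. The accompanying 15% apparent expansion will not count as swelling.
5. In-plane integer orders without a ring will indicate vertical lamellae. Rings will indicate randomly oriented material.
6. Cross sections will test persistence to the substrate and reveal spheres or horizontal lamellae hidden by the beamstop.

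Substrate enrichment will be reported as an unmeasured explanation.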